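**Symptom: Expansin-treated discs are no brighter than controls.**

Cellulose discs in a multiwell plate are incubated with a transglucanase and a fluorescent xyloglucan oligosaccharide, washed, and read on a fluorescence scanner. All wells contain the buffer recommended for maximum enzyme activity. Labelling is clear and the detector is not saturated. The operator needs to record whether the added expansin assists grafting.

**Possible cause:** The plate samples only the enzyme's optimum pH, where an expansin's contribution can disappear whatever the detector. Hetero-trans-β-glucanase, for instance, gains little from EXLX1 at its preferred 5.5, but benefits at 6–6.8 and more at 4.5.

**Remedy:**

1. Assign rows to pH values below, at and above the optimum, including the physiological value. Confirm each in a bulk mock mixture.
2. Give every row at least three expansin wells, three matched-buffer wells and inactivated-enzyme blanks.
3. Stop while labelling is linear in all rows. Wash out ungrafted acceptor, then equilibrate all discs in one reading buffer, because fluorescence can itself depend on pH.
4. Compare blank-corrected rates within rows by both subtraction and division. Dim controls exaggerate ratios.
5. In a responding row's buffer, verify dose dependence, persistence with excess albumin and no signal from expansin alone. A separate soluble-donor assay should show no stimulation.

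**Limits:** Support comes from a single unpurified protein pair in vitro. Rescan for each new pair or preparation before recording a negative.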